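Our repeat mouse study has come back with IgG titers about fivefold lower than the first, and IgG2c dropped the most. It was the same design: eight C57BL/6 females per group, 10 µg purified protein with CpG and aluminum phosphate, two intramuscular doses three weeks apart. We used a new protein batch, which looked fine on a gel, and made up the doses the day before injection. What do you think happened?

I suspect the protein batch. The first may have carried more endotoxin, boosting titers and IgG2c, or the second may be misfolded or aggregated. A gel would miss both. Compare endotoxin, size exclusion profiles and conformational antibody binding.

Next comes reduced CpG delivery, which also fits the IgG2c loss. CpG binds aluminum phosphate weakly, so extra phosphate or overnight storage could shift adsorption. Check the CpG stock, measure free CpG and protein in fresh and overnight doses, and exclude accidental freezing.

Before any of that, rerun both studies' sera on one plate with the same coating antigen. If the gap holds and the bench tests don't explain it, compare both batches in mice, fresh and held overnight. If endotoxin was responsible, the lower titers are your true baseline.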